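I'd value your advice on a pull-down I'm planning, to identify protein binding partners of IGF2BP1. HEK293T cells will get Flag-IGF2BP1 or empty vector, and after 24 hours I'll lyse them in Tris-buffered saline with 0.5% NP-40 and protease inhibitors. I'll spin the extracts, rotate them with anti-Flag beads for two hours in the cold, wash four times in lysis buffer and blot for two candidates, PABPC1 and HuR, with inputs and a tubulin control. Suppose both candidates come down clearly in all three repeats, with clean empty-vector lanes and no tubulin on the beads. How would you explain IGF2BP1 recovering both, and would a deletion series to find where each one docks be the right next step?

The likeliest explanation is that all three proteins are riding on the same RNAs, so I'd hold off on the deletion series.

I first ask what else could connect them. IGF2BP1 binds mRNAs, HuR binds U-rich stretches in their 3′ untranslated regions, and PABPC1 coats their poly(A) tails. Your mild, cold lysis has no nuclease, so much of that RNA will survive and tether them together. Would your controls reveal this? No, because empty-vector beads have no bait to collect the RNA, and tubulin isn't an mRNA-binding protein. Deletions could then mislead you: removing the KH domains would lose RNA and both candidates, which would look just like finding a docking site.

I'd split the lysate and repeat with and without RNase A plus RNase I, since RNase A cuts poly(A) poorly. Confirm digestion and equal bait recovery. If a candidate disappears, its association depends on RNA. If it stays, mapping becomes worthwhile, although showing direct contact would still take purified proteins.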